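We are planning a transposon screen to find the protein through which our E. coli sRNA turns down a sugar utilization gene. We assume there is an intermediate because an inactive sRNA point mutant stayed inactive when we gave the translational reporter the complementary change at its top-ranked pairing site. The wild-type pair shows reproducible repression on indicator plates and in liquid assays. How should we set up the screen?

Hold the screen, because that protein may not exist. If the mutated sRNA segment must pair at two sites on the message, fixing one can leave repression broken.

Search the full leader and first codons for further complements to that segment, including weak ones with wobble pairs. Compensate the candidates individually and in combination with your original site. Measure repression by both sRNAs relative to each reporter's vector control. If combined compensation switches specificity, the regulation is direct. If no candidate exists or the combination fails, check folding and the prediction, then reconsider screening.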